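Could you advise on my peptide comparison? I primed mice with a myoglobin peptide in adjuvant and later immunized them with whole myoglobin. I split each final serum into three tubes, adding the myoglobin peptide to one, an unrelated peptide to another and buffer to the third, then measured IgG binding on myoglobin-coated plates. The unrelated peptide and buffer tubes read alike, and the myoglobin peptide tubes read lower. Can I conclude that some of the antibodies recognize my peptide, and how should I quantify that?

An unrelated peptide injected during priming can lower an animal's later antibody response, by roughly threefold on the limited evidence available. That is why experiments using one as a priming control also need adjuvant-only animals. Your unrelated peptide was added to serum after collection, so it cannot have influenced what the mice made. You can analyze this as a standard competition ELISA, with no additional animals.

1. Subtract plate blanks and choose a serum dilution in the assay's linear range, using the same dilution for all three tubes from a mouse.

2. For each mouse, calculate percent inhibition as 100 × (1 − signal with myoglobin peptide / signal with unrelated peptide). The agreement with buffer supports that denominator.

3. Average technical replicates, then report mean inhibition across mice with a 95% confidence interval.

4. If serum remains, titrate the peptide to confirm that inhibition increases with concentration.

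An interval above zero supports your reading that some of the myoglobin-binding antibodies recognize your peptide.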